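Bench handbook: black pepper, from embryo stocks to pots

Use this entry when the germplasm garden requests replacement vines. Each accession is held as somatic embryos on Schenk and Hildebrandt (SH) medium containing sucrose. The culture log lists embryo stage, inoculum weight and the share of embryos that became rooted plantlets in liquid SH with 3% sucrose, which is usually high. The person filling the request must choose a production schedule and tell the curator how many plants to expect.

A forecast taken straight from the log would promise about twice as many vines as are likely to live. Sucrose plantlets tend to be glassy and weakly rooted, and a charcoal passage does not make up for it. Step 2 matters most.

1. Build up stocks in darkness on hormone-free SH with 10 g/L sucrose. Using 3% glucose this early would hold back multiplication.
2. Convert in full-strength, hormone-free liquid SH with 30 g/L glucose and no sucrose. This produces thick, branched taproots that let almost all plantlets establish. Fructose and glucose-fructose mixtures root less well, while maltose and sorbitol give unhealthy plants.
3. Bring the medium to pH 5.8 and sterilize it at 121°C for 15 minutes.
4. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in each 250 mL flask. Shake for aeration at about 25°C under 16-hour days.
5. Renew the medium after 15 days to replenish nutrients.
6. At about 30 days, inspect taproot thickness, branching and glassiness, since the mere presence of a root says little. If roots are weak, check the sugar first.
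7. Plant sturdy green plantlets directly in 1:1 sand and potting soil. Reserve solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal for poor rooters, as the rest do not need it.
8. Limit wilting with moistened clear bags for 15 days, at about 25°C and 70% room humidity under 16-hour days.
9. Before a large run of any accession, follow at least three glucose and three sucrose flasks through hardening. Support for this recipe is limited to closely related varieties in one laboratory, and greenhouse losses may be greater.
10. Select the sugar by conversion fraction times survival fraction. Divide the request by this yield to obtain the embryos needed.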